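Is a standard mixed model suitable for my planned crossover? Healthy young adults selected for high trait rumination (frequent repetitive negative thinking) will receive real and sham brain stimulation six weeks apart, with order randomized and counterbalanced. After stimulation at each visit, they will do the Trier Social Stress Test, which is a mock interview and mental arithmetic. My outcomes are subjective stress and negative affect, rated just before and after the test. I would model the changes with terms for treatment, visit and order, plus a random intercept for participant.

Yes, that model fits your question.

The case where repeating this test undermines a crossover is when rumination itself is the outcome. For healthy young people prone to it, a second test about six weeks later leaves almost nobody reliably above a resting baseline taken ahead of control tasks and stimulation, compared with some 40% the first time.

You are using rumination only to select volunteers. What you measure is subjective stress and negative affect, and in this population both still rise at the second test. The responses are smaller, but your plan already handles that in the usual way. Counterbalancing spreads first and second exposures evenly across real and sham stimulation, while the visit term accounts for the general decline.

Give each participant one row per visit for each outcome, calculate change as the rating after the test minus the rating before it, and fit

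change ~ treatment + visit + order + (1 | participant).

Report the real-minus-sham estimate and its confidence interval for both outcomes. Go ahead with the crossover as planned.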